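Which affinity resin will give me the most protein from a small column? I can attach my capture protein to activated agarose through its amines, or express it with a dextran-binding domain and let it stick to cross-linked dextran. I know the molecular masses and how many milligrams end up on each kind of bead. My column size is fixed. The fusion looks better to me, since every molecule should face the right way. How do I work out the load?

A resin's capacity is the number of ligands it holds multiplied by the targets each one binds, and orientation improves only the second number. Anchors and linkers probably occupy extra bead surface, so a fusion can saturate at a low density. With a third as many ligands, each working one and a half times as well, you would bind only half as much. At a fixed column size, rank the resins by that product.

1. Convert each loading to nmol of assembled ligand per ml of settled resin. Multiply mg/ml by 1,000 and divide by the mass in kDa, counting every subunit and the whole fusion. Comparing milligrams flatters the heavier molecule.

2. Estimate targets per ligand as usable sites × efficiency. For streptavidin with a bulky target, assume two sites per tetramer. Start with efficiencies of 0.5 for amine coupling and 0.75 for oriented anchoring.

3. Calculate capacity in mg/ml as density × targets per ligand × target kDa ÷ 1,000. With those efficiencies, the fusion needs more than two thirds of the agarose's density to win.

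4. If your figure is for saturated fusion resin but you will run it half saturated to let detached ligand rebind, halve its capacity.

5. Multiply by bed volume and load about 80% of the result.

6. Overload one column, allow 30 minutes of contact, and subtract the protein in the flow-through and washes from the input. Measure the eluate too, because binding does not guarantee recovery.

Do that last check, as the starting efficiencies come from narrow evidence. Sparse coupling or another support could reverse the ranking, and brief spins need their own measurement. If you use reversibly binding streptavidin, the fusion resin may also hold singly biotinylated targets too weakly. Its main attraction is speed, since you can purify and immobilize it from crude extract in one step.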